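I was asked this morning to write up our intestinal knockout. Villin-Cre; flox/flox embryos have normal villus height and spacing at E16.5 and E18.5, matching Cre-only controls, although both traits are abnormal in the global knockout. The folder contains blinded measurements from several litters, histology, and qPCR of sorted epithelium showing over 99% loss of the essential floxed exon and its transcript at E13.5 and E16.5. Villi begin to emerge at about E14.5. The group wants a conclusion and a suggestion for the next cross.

I will write that the epithelial gene is dispensable for villus height and spacing at the stages examined, and proceed without another epithelial driver.

A normal conditional knockout can mislead when nobody has established that the gene was removed. An early, familiar Cre may spare enough cells to keep the tissue working, and a later driver may then uncover the defect. In that situation, I would report a negative result for the genotype alone.

Here, loss was measured at the gene itself, in the right cells, before and during villus formation. With p above 0.99, the null fraction is at least 2p − 1, or more than 98%. The transcript is essentially gone as well, and we scored the traits that the global knockout disturbs. A second driver would add little.

Deletion efficiency varies between labs, so I will show the qPCR beside the histology and tell anyone repeating the cross to check their own. Compensation by a paralog or neighboring tissue remains possible. I will suggest mesenchymal deletion next, followed by combined deletion if needed.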